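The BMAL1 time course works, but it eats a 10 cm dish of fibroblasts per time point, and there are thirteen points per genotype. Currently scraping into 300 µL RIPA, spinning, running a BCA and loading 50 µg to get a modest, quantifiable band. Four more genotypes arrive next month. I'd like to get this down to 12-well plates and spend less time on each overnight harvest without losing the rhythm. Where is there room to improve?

Try lysing directly in SDS sample buffer, since RIPA can leave chromatin-bound BMAL1 in the pellet you discard.

1. Seed 12-well plates equally, one plate per time point, and synchronize at confluence.
2. At each harvest, rinse with cold PBS, aspirate completely and freeze at -80°C.
3. Later, add 50 µL hot 1x Laemmli per well, scrape, sonicate and heat for 5 minutes at 95°C.
4. Skip the BCA, load 20 µL and normalize to total protein stain, with a pooled reference on every gel.

Pilot peak and trough samples against your current prep, including its pellet. If the signal is weak, use narrower lanes and more sensitive ECL, or 6-well plates. Even SDS can leave some protein unextracted, so you could also lyse a spare well in Laemmli with 300 mM NaCl, keeping the salt only if it strengthens the band. Synchronizing two sets 12 hours apart removes most night harvests, but overlap one point to confirm they agree.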